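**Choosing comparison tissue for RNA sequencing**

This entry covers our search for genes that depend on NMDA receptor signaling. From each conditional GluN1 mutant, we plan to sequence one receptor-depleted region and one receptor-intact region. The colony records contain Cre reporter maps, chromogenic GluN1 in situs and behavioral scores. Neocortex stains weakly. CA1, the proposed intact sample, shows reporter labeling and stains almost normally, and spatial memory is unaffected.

1. Score single CA1 neurons for NMDA currents before accepting the tissue as intact. Where Cre has acted, nonlinear staining and normal memory can conceal loss in about half the cells, which would put knockout neurons on both sides of the comparison. That proportion is tentative and must be measured for each line.
2. Use several mutants and floxed controls at harvest age, because deletion can accumulate. Hold cells near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers to reveal spontaneous NMDA currents.
3. Apply 20 µM NBQX to remove AMPA events. Remaining slow events abolished by 50 µM D-AP5 identify positive cells. Negative cells show only fast events, all eliminated by NBQX.
4. Require clear baseline events and essentially all-positive controls, so that poor recordings are not mistaken for deletion.
5. Calculate negatives over cells tested, with an exact binomial interval and allowance for clustering by animal, because mean currents cannot reveal mosaicism.
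6. If loss is substantial or unmeasured, choose comparison tissue where Cre has never been active, since hidden deletion is unlikely there.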